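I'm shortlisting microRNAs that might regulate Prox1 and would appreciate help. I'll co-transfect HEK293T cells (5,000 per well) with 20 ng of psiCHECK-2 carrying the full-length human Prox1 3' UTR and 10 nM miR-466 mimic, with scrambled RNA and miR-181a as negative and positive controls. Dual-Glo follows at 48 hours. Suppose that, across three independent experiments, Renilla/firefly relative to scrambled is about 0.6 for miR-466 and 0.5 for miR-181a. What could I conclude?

A mimic could lower luminescence simply by disturbing the cells. However, firefly comes from the same plasmid as Renilla, so changes in delivery, viability or overall expression largely cancel, and the scrambled control shares the burden of transfected RNA. A spurious 40% drop would need an effect specific to miR-466 that also favours one luciferase over the other. That is less likely than repression through the UTR, and too slight a possibility to alter a shortlist. Seed-site mutations would establish direct pairing at the follow-up stage.

You could conclude that miR-466 reproducibly represses the Prox1 3' UTR reporter by about 40%, approaching the 50% for miR-181a, and belongs on your shortlist.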